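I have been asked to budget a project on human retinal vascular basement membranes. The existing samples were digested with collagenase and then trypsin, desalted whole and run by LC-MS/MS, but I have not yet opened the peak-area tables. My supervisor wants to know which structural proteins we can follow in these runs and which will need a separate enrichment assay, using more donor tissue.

My first instinct is to budget enrichment for collagen IV, since a tryptic search misses its collagenase-cut helix. But that confuses coverage with intensity. We kept everything, including the resistant NC1 domains, which probably yield strong peptides. I should expect a leading component with roughly 13–21% of matrix area. Treating it like nidogen would put me three- to fivefold low and could waste tissue on an unnecessary assay.

That range has thin support, so I will check our tables before costing anything. I will drop cellular proteins, add up the collagen IV chain areas, divide by total matrix area and multiply by 100. Then I will see whether α1 is about double α2, judging departures against our replicate spread. If the signal is poor, I will first ask whether the membranes dissolved completely and look at the NC1 peptides.

Provided those checks pass, collagen IV needs no enrichment budget. Absolute amounts would still require calibrated standards, because even a large signal share may understate the collagen present.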